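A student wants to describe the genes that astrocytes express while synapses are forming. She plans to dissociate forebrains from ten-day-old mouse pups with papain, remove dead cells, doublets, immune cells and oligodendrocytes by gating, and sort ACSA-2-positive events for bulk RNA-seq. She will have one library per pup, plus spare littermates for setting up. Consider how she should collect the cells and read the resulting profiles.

The animals are pups, whereas the effect of ACSA-2 gate width on purity is known from adult brain.

**1. What happens in adults, and does it apply here?**

After papain dissociation, including ACSA-2-intermediate events raises neuronal and endothelial markers, despite her kind of gating and poor neuron survival. Collecting only high cells lowers both without abolishing them. This isn't established at ten days, so she must check before treating every positive event as an astrocyte.

**2. How should she check?**

Using spare littermates, she should gate high and intermediate events separately and compare their scatter. She should then test high-only, combined and unsorted samples by qPCR for astrocyte (Aldh1l1, Slc1a2), neuronal (Tubb3, Snap25) and endothelial (Pecam1, Tie1) markers, recording yields. Poor depletion in both sorts calls for reviewing the preparation and gates.

**3. What should she sequence?**

If the high-only fraction is cleaner and yields enough RNA, she should use it for every pup. She should then confirm that both contaminant sets are low in each library before attributing synaptic genes to astrocytes.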